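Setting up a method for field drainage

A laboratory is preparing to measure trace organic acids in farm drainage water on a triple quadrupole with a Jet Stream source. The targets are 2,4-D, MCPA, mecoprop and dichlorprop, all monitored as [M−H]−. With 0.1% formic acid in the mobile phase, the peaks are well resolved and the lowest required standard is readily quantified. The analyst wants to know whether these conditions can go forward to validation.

Formic acid can be a costly choice when a trace panel contains sartans. On this source design, most of those drugs can give roughly tenfold more [M+H]+ signal with 1 mM ammonium fluoride, enough to dictate the eluent for an entire panel. That benefit depends on compound class, however. Every target here is a phenoxy acid herbicide measured in negative mode, for which the two additives can be expected to differ by only 20–40%. Since sensitivity is already sufficient, the analyst should keep formic acid and validate.

Validation proceeds in the ordinary way. Calibrate over the working range, run blanks, and establish recovery and precision with replicate spiked samples. Confirm that the weaker transition of each herbicide has a signal-to-noise ratio of at least 10 at the reporting limit. Then assess drainage extracts by subtracting the unspiked area from the spiked area, dividing by the solvent standard area, and multiplying by 100. Values of 80–120% are the goal, and labeled surrogates should be included to correct for losses and remaining suppression.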